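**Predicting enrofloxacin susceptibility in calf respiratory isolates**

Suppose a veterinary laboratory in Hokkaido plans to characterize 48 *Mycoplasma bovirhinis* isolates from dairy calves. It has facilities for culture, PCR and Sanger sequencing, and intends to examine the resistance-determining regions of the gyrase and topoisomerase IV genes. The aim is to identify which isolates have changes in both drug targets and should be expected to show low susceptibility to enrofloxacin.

The work requires three sequencing targets: gyrA, parC and parC′. The last is a divergent homolog that most Japanese field isolates carry, usually alongside ordinary parC. About half of the double mutants have their Ser80 change only in parC′, so the customary gyrA and parC pair misclassifies them as single mutants. Good trace quality offers no protection, since a read describes only the template that amplified.

1. Clone each isolate and extract DNA from a log-phase culture. Cloning keeps a mixture of single mutants from appearing to be one double mutant.
2. Set up a separate PCR for each of the three resistance-determining regions, each with its own specific primer pair. Include the type strain PG43T as the parC control, HAZ2616 as the parC′ control, and a water blank.
3. Amplify the targets. With PrimeSTAR GXL, a workable program is 35 cycles of 98°C for 10 s, 60°C for 15 s and 68°C for 60 s/kb.
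4. Purify the products and sequence them with the amplification primers.
5. Read GyrA Ser83, and read Ser80 in both ParC and ParC′. These numbers follow *E. coli* and correspond to GyrA 141 and ParC 87 in the type strain.

A GyrA change by itself is common and goes with lower enrofloxacin MICs. When a ParC′ Ser80 change accompanies it, expect MICs of about 8 µg/mL or more, even with wild-type ParC. ParC′ probably serves as an alternative topoisomerase IV subunit, but its value as a predictor in Japanese isolates does not depend on that explanation.

For the Hokkaido collection, the laboratory should run 144 reactions plus controls and report predicted low enrofloxacin susceptibility for every isolate that combines a GyrA Ser83 change with a Ser80 change in either homolog.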